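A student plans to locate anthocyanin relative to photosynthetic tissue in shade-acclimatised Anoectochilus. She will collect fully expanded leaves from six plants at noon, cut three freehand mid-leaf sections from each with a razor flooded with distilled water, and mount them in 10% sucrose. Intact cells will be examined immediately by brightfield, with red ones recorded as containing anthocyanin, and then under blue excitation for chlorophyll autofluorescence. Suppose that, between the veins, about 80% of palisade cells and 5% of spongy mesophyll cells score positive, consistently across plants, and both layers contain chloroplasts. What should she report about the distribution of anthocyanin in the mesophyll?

She should report that, between the veins of these shade-acclimatised leaves, mesophyll anthocyanin is concentrated in the palisade layer. About 80% of palisade cells were visibly red, compared with about 5% of spongy cells, consistently across six plants. Both layers contain chloroplasts, so the pigment lies within the upper photosynthetic tissue, above a spongy layer that is also photosynthetic but rarely red.

Red vacuoles in living cells are a good indicator of anthocyanin in an orchid. Examining sections immediately and scoring only intact cells avoids counting cut cells that have lost their pigment, while chlorophyll autofluorescence identifies chloroplasts even where the red masks their green colour.

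Anthocyanin colour does depend on pH, so could the spongy cells hold pigment that she cannot see? To produce this contrast, most of them would need vacuoles so much less acidic than those of the adjacent palisade that a similar amount of pigment became invisible. Mesophyll vacuoles are normally mildly acidic, roughly pH 5 to 6, and anthocyanins accumulated there generally stay coloured, helped by association with one another and with copigments. A modest rise in pH would tend to shift them towards purple or blue, which she would still notice. Brief exposure to water and unbuffered sucrose should not reset the vacuolar pH of intact cells, and both layers receive the same treatment in the same section. A few faint cells might be missed, but that is very unlikely to explain 80% against 5%.

She should present the percentages for each layer with their variation among plants, treating the six plants as the replicates and the sections as subsamples. The figures describe the proportion of pigmented cells, and paired brightfield and fluorescence images will show how those cells sit relative to the chloroplasts.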